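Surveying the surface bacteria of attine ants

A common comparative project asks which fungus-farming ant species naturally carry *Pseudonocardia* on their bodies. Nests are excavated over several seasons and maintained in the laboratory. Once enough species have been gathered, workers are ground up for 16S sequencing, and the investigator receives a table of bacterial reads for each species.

A read reveals neither where on an ant a bacterium lived nor when it arrived. Several attine lineages house *Pseudonocardia* in the gut, within the same 97% cluster as cuticular strains. Captive workers can also gain surface populations missing in the wild, even though *Acromyrmex* keeps its native strains for years. The design above therefore tends to exaggerate host range.

Preserve young workers and foragers at the nest, from several colonies per species. Sequence propleural plates and guts separately, without culturing, and compare weak signals with blanks and known wild carriers. True symbionts often supply only a minority of reads.

Score presence when wild cuticles are consistently positive. Score absence when they are well sampled and negative, whatever captive workers carry. Captive or whole-body records alone mean unknown. Analyze sporadic carriers both ways.

Given reliable detection, n independent colonies that all test negative put the 95% upper bound on prevalence at 1 − 0.05^(1/n), for that population and body site. How often captivity adds bacteria is unknown, so compare the same colonies before and after rearing.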